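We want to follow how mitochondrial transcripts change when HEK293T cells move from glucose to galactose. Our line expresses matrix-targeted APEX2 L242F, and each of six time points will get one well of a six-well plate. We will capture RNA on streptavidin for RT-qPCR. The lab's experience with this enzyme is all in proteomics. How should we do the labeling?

You are taking a method developed for one kind of molecule and applying it to another. Concentrations tend to travel unquestioned in such moves, although enough reagent for the old target may tag little of the new one.

Your proteomics colleagues will probably suggest 0.5 mM probe. With RNA, that sacrifices yield, and from single wells your scarcer transcripts could slip below detection and appear to vanish in galactose. Simply adding more of the protein probe creates another problem, because 5 mM biotin-phenol captures substantially more off-target RNA.

Use biotin-aniline at 5 mM. It recovers more RNA than the customary dose without evident loss of spatial specificity, possibly because its radicals are quenched sooner than those of biotin-phenol. Incubate each well with it in the appropriate medium for 30 minutes at 37°C, then add 1 mM hydrogen peroxide for 10 seconds. The probe alone barely affects viability, but the complete reaction is toxic, so make the pulse the endpoint for each well. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox, extract immediately, and treat with DNase before capture.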